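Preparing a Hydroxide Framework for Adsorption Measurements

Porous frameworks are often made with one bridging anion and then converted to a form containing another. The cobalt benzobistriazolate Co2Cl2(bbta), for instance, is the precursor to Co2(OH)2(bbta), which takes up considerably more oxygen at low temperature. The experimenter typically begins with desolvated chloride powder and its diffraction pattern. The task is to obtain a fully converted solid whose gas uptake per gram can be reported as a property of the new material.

The outcome depends chiefly on the base. Although aqueous KOH has precedent, it can yield significant Co(OH)2, probably because concentrated hydroxide removes cobalt from the linker. The resulting mixture may lack chloride and retain the framework reflections, yet adsorb too little per gram. In 1 M ammonia, hydroxide stays near 4 mM and is regenerated as exchange consumes it.

Immerse the powder in 1 M aqueous ammonia, at 1 mL per mg, for three successive 24-hour periods at room temperature, filtering and renewing the solution between them. The large volumes carry chloride away. Follow with three days in water, changed daily, or longer if the liquid remains basic. Rinse with methanol, activate under vacuum at 160 °C for 12 hours, and store under nitrogen.

Evidence against KOH is limited and laboratories differ in their results, so verify each batch. Chlorine analysis establishes exchange. Purity requires separate tests: look for Co(OH)2 near 19°, 32.5° and 38° 2θ with Cu Kα radiation, and use combustion analysis to help detect amorphous inorganic matter.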